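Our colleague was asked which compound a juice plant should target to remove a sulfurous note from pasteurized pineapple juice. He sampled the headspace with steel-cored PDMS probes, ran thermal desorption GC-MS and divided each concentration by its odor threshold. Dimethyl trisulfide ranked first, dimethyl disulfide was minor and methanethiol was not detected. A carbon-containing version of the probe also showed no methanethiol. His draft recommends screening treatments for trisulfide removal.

Ranking odorants from routine probe data assumes that sampling preserves them, and here it may not. Both probes contain steel, and either can overlook abundant methanethiol, so their agreement settles little. Some trisulfide might even come from thiol oxidizing on the metal, although that explanation is unconfirmed. The plant could end up treating the wrong compound.

He should remeasure before ranking. A conditioned thin-film SPME device and a single glass-jacketed PDMS stir bar should share the static headspace over 3 g of juice, with internal standard, in a sealed 20 mL vial. After 150 minutes at 40 °C, he should desorb them jointly, splitless at 240 °C, and quantify each compound against its own curve in juice. Raw areas would understate methanethiol up to a hundredfold.

Not every laboratory sees this behavior. He should therefore challenge both the probes and the pair with about 10 µg/kg of methanethiol alone, looking for missing thiol or added polysulfide. Only concentrations from a sampler that passes should be divided by odor thresholds.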